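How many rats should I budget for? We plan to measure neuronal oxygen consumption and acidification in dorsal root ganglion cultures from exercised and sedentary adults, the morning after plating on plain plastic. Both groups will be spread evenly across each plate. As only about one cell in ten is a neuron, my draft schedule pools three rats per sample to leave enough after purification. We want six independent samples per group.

Best answer: Plate position effects usually come up in these threads, but your balanced layout already handles them.

Your animal number is being driven by a cleanup step chosen from how numerous the unwanted cells are. What matters with any contaminant is how much signal it adds, and that can be tiny even when it greatly outnumbers the thing you want.

In overnight adult rat cultures like yours, the other nine cells in ten can add very little to oxygen consumption or, despite the glycolytic reputation of glia, to acidification. The much larger size of the neurons is probably why. You could be using 36 rats, and losing large neurons along the way, to remove a minor background.

The evidence isn't extensive, so run a pilot before ordering. Spin the cells through 15% BSA and plate without purification. Shortly afterwards, wash some wells several times with medium, adjusting the delay and number of washes until staining shows few neurons and plenty of other cells. Next morning, assay washed and mixed wells with identical injections and count with NeuN and DAPI. Multiply the washed/mixed ratio of background-corrected rates by the mixed/washed ratio of non-neuronal counts. Do this for both readouts, at baseline and under stimulation, ideally in both groups. If the shares can't explain the effect you're after, and one rat fills enough wells, drop purification and pooling. Budget twelve rats plus the pilot, prepared and analysed as six exercised–sedentary pairs.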